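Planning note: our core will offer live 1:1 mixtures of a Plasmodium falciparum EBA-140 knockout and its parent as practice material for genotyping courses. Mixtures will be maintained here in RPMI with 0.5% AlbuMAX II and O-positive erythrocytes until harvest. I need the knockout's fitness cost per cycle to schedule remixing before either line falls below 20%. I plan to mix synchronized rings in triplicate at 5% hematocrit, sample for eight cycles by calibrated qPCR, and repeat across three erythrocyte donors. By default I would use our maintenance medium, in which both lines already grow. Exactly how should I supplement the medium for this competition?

The quantity needed is the rate at which the mixture drifts under the core's own maintenance conditions. Moving from 1:1 to 1:4 changes the log ratio by about 1.39, which takes roughly 27 cycles at a 5% cost per cycle, 13 at 10%, and six at 20%. Over eight cycles, even a 5% cost shifts the ratio about 1.5-fold, which replicated, calibrated qPCR should resolve.

The supplement could influence that cost, since serum and AlbuMAX support growth differently and need not give identical relative fitness. That would matter for a claim about EBA-140 in human infection. These mixtures, however, will remain in AlbuMAX until harvest, so any effect of AlbuMAX belongs in the estimate. Adding serum would measure drift in a medium the stocks never encounter. A missing essential nutrient, such as a purine source, is excluded by both lines already growing in the existing recipe.

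Nutrient exhaustion at 5% hematocrit is another possibility. Standard RPMI contains about 11 mM glucose, and a culture at 1–2% parasitemia consumes roughly a few millimolar per day. Ordinary daily feeding and dilution therefore suffice without extra glucose. Erythrocyte variation could matter more directly, because EBA-140 binds glycophorin C, but the three donors already provide an indication of that spread, and remixing can be scheduled from the fastest drift observed.

The competition should therefore use the maintenance medium unchanged: RPMI with 0.5% AlbuMAX II, the same hypoxanthine, buffer and other additions as the routine recipe, and no serum, with O-positive erythrocytes and the usual feeding schedule. Under those matched conditions, there is little risk that the medium will give a misleading remixing interval.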